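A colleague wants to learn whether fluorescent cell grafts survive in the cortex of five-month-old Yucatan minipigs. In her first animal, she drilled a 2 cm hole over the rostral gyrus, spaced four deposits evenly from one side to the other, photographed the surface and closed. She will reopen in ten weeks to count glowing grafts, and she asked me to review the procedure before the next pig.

Move the deposits into the half of the opening nearest the midline, spacing them front to back and avoiding the sagittal sinus and its veins. Over ten weeks, the growing skull is likely to cover the lateral cortex while medial cortex stays visible, so an even spread could make living grafts count as dead. If a graft is missing in the first pig, follow the photographed vessels to the lateral rim, remove bone there and check fluorescence. The evidence is only qualitative, so record graft-to-rim distances at both operations.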